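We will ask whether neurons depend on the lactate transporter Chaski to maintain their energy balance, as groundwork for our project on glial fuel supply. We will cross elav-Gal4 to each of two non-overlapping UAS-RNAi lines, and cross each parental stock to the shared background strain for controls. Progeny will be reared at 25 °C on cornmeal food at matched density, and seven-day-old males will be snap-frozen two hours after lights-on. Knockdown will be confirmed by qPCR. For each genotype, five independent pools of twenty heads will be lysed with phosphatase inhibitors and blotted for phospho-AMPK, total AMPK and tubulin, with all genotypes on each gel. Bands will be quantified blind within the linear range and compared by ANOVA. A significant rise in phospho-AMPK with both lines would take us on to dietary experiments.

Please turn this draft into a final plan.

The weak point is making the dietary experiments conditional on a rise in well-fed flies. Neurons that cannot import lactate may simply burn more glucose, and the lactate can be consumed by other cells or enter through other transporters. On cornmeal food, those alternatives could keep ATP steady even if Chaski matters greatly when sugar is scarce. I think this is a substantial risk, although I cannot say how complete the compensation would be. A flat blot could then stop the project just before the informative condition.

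A rise needs equal scrutiny, so I would ask what else separates the knockdowns from their controls. Only the knockdowns express a hairpin, and any effect of that would appear with both lines and pass the qPCR check. Logic identifies this gap but cannot say whether it matters. It has been found experimentally that neuronal hairpin expression can itself raise head phospho-AMPK roughly two- to threefold, even without a target. The evidence is limited and the cause unsettled, so measure it in your own stocks.

For the final plan, add elav-Gal4 crossed to a GFP or luciferase hairpin, matched for vector, insertion site and background. Comparing it with the driver-only flies will reveal any artifact. To cover compensation on rich food, split every genotype into fed and 18-hour starved groups, with five pools each, and keep the blotting as drafted. Proceed only if both Chaski lines clearly exceed the non-targeting hairpin under the same feeding condition.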